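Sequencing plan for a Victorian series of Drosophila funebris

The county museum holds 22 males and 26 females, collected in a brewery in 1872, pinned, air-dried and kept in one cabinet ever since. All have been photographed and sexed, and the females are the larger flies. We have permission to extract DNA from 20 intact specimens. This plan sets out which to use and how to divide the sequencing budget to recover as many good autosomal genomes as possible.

We will take mostly males, 14 of the 20, and hold most reserve sequencing for the six females. Choosing by bulk could backfire, since larger flies may decay longer while drying, and preservation seems to outweigh starting mass. Even a milligram of fly can suffice at this age. Allowing half the females and a tenth of the males to be weak gives 6 × 0.5 + 14 × 0.1, or roughly four weak libraries. Because support is limited and varies between laboratories, we will compare the sexes' autosomal quality in a shallow run before releasing the reserve.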